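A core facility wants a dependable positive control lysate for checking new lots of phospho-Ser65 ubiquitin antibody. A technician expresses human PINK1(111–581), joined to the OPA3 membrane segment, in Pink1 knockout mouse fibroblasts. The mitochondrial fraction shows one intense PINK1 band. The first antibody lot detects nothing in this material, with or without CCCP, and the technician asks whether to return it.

The OPA3 segment places PINK1 directly in the outer membrane, bypassing its usual passage into the TOM complex.

**Does the blank blot condemn the antibody?**

No. Such fusions can accumulate without detectable ubiquitin or Parkin phosphorylation, even though Parkin recruitment has been reported. Activation probably needs TOM engagement, so the lysate may lack antigen.

**What would make better control material?**

Use depolarized cells expressing wild type or HSP60–PINK1(111–581). Both engage TOM and retain the predicted helix, starting at Ile111, that packs against the C-terminal extension. Do not shorten the fragment.

**How should the facility confirm this?**

Express both beside the anchored fusion and inactive D384A at controlled levels. Give vehicle or 10 µM CCCP for three hours, and confirm OPA1 cleavage. Using trusted antibodies, measure PINK1, phospho-Ser228 and phospho-ubiquitin, normalized to mitochondrial loading and then depolarized wild type. Test the new lot on a proven positive. This check matters because laboratories report mixed results, and mouse fibroblasts may differ. If the anchored fusion signals, titrate its expression and compare with Parkin recruitment.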